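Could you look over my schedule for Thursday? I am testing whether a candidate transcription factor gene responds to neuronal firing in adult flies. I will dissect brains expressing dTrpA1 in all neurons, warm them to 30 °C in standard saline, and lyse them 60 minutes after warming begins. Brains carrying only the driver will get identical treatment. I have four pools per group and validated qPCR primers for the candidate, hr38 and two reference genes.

Keep your 60-minute harvest. That interval is too short when dissected brains are depolarized with high KCl, which induces activity genes slowly and calls for about 90 minutes. You are driving firing through dTrpA1, and an hour suits thermogenetic stimulation even in dissected brains.

Warm both groups together, lyse them on schedule, and normalize each target to your reference genes. Compare the dTrpA1 pools with the warmed driver-only pools to account for temperature. Check that hr38 has risen, then report your candidate's fold change with its confidence interval.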